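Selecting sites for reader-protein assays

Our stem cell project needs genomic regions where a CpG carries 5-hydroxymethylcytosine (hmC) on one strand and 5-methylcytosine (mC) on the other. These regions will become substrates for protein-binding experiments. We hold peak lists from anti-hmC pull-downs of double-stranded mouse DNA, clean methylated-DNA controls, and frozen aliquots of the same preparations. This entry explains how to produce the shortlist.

1. Treat the antibody peaks as provisional. An antibody may capture both hmC/mC and hmC/hmC while nearly ignoring hmC/C, even at high concentration. Its peaks then represent neither total hmC nor one type of pair. Our clean controls do not settle this, since mC can promote binding across the CpG while mC/mC stays unbound.

2. Establish what our lot recognizes, because this behaviour is known from only one polyclonal on short probes. Prepare matched single-CpG duplexes bearing hmC/mC, hmC/C, hmC/hmC, mC/mC and C/C. Use surplus unlabelled strand to prevent false shifts from unpaired probe, and keep single-stranded hmC as a positive control.

3. Combine roughly 0.75 nM probe with antibody at 1:100 and 1:200, adding a few micromolar competitor duplex to absorb nonspecific binding. Incubate at 4°C overnight and use a cold native gel to preserve complexes.

4. Titrate further and calculate shifted/(shifted + free). A gap between hmC/mC and hmC/C, with negligible mC/mC binding, means the old peaks were probably shaped by the opposite strand.

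5. Build the shortlist from a new capture of double-stranded DNA, using the MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N. It favours hmC/mC roughly 10-fold over mC/mC, 50-fold over hmC/hmC and more than 100-fold over hmC/C and mC/C. Denaturing before antibody capture would remove the bias, but would also destroy the pairing we need.

6. In parallel, capture an aliquot treated with T4 β-glucosyltransferase and UDP-glucose. Glucosylation blocks binding to hmC/mC. This control is essential because mC/mC is abundant enough to produce peaks despite weaker binding.

7. Sequence both captures with input and select regions whose peaks disappear after treatment. Expect a substantial minority to persist, and set those aside as possible background.

8. Record the selected regions as enriched for hmC/mC, because fragment capture does not establish the state of every CpG within them.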